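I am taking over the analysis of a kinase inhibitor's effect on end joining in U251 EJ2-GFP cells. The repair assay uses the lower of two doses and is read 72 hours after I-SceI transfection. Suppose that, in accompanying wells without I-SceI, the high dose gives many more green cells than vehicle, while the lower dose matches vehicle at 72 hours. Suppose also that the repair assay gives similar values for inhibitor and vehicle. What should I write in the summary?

The high-dose wells catch my eye, because they resemble what birabresib does in this line, making cells fluoresce with no nuclease present. When a drug does that under the conditions of a repair assay, the additional green cells can compensate for a real loss of repair. A level result then says nothing dependable about the pathway, and I would turn to pre-cut, non-replicating plasmids.

What matters, though, is the background under the conditions I am interpreting. The repair assay uses the lower dose. At that dose, in the same cells and over the full 72 hours, the sample lacking I-SceI looks like vehicle. There is no added fluorescence to cover up a decrease, and the behavior of a higher dose doesn't change that.

I can therefore compare inhibitor with vehicle in the I-SceI wells in the ordinary way, with our routine transfection normalization, and I have no reason to change assays. I'll show the matching background values alongside and write that the inhibitor causes no detectable reduction in EJ2-GFP repair at the lower dose.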